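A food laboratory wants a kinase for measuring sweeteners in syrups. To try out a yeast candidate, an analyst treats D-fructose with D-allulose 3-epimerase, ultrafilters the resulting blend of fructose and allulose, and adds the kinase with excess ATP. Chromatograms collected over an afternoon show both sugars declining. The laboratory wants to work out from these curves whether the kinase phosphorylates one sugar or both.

Begin by writing down every route by which each sugar can leave. Let F be fructose and A be allulose, with first-order phosphorylation constants p and q. Any epimerase that passed the filter adds exchange constants f, from fructose, and r, from allulose. Below saturation,

dF/dt = −pF − fF + rA

dA/dt = −qA + fF − rA.

The laboratory is asking whether q exceeds zero. Yet with q = 0, removing fructose makes fF smaller than rA, and allulose still falls. Its half-life can approach 0.69/r, where r is the epimerase's kcat/Km multiplied by its concentration. Depletion therefore cannot settle the matter.

Allulose phosphate, however, forms at the rate qA, which is zero for a fructose-specific kinase. Also, when f and r are zero, allulose loss reflects q directly. The job is therefore to eliminate exchange and measure products.

1. Spike kinase-free filtrate with fresh fructose and look for new allulose throughout the assay period. The spike is essential because fF equals rA at equilibrium, however much epimerase is present. Carryover has been inferred in one sugar-nucleotide system, and only this test tells you whether it happens here.
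2. Remove any activity by a different treatment, verify sugar recovery and repeat the spike. As a cross-check, return epimerase to one kinase reaction. Faster allulose loss points to the indirect route.
3. Identify the sugar phosphates at early and later times, using a separation that resolves them. Fructose phosphate exceeding the fructose initially present indicates replenishment.
4. Give the kinase pure fructose and pure allulose separately, and identify each product.
5. Compare sugar loss with sugar phosphate and ADP formation, using a blank without kinase.

Count allulose as a substrate only if its conversion cannot be explained by passage through fructose. Do not calculate a selectivity ratio from the original curves while exchange remains possible.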